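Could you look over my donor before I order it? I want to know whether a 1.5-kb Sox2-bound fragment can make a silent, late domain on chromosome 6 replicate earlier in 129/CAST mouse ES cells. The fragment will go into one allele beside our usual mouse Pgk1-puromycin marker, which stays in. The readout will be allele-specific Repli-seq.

Change the marker's promoter to human PGK before ordering. In mouse ES cells, mouse PGK on a short marker can make a silent late domain replicate earlier, so your present donor could give a positive result with an inert fragment. Human PGK supports drug selection and seldom moves timing, provided its transcript stays short.

1. Align the promoter sequence to human PGK1, since plasmid maps often omit the species.
2. End the resistance gene with a polyA signal and aim it away from long genes. Even human PGK can advance timing when it drives a long transcript.
3. Target the same allele with and without your fragment.
4. In biological replicates, calculate log2(early/late) per allele in 50-kb bins. The advance is edited allele minus homolog, less that difference in parental cells.
5. Check both lines for readthrough by allele-resolved nascent RNA sequencing.

Direct evidence for the promoter difference is limited to one locus, so confirm that your marker-only line stays put. If it shifts, or if the fragment boosts transcription, remove the marker and measure again.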